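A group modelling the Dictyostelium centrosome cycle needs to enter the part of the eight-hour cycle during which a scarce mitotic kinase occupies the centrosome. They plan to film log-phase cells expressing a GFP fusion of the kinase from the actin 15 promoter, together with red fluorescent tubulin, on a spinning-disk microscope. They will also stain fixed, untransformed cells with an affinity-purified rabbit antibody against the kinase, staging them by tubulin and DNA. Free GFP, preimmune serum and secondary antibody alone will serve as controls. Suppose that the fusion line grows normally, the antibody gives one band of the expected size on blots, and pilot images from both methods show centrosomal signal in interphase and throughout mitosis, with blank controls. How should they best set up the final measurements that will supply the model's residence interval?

Taken literally, the pilots put the kinase at the centrosome for all eight hours. Mitosis occupies only a small part of that time, so nearly the whole number rests on the interphase signal, and that is the observation I need to trust.

The blank controls make autofluorescence, sticky secondary antibody and targeting by GFP itself unlikely. Provided they included the tubulin label, they also exclude bleed-through. Normal growth shows that the fusion is tolerated, but says little about when the native protein arrives. The actin 15 promoter is strong and does not follow the kinase's own regulation. For a scarce protein, the resulting excess could fill weak centrosomal binding sites or outlast its normal removal, turning a brief visit into apparent permanent residence.

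Does staining untransformed cells settle this? It avoids overexpression, and the agreement does count for something. However, one band on a blot describes recognition of denatured proteins in an extract. A fixed centrosome is a dense collection of different epitopes, and a cross-reacting component could give a clear spot there while being too rare to show on the blot. Preimmune serum cannot test antibodies that arose on immunization, and affinity purification retains those that recognize both the kinase and something else. Staining of a permanent centrosomal component would look exactly like the pilot.

Two separate artefacts would be required, but both naturally produce a constant spot, and neither method has been shown to report an empty centrosome. If the kinase really arrives shortly before mitosis, the model would receive eight hours in place of perhaps tens of minutes. More images of the same kind would not correct that.

Permanent residence may still be true, but I would not enter it yet. I would take the final interval from films of cells with a bright tag knocked into the endogenous gene, keeping the red tubulin for staging. They should verify that the tagged line divides normally, and report arrival and departure against a measured detection limit.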